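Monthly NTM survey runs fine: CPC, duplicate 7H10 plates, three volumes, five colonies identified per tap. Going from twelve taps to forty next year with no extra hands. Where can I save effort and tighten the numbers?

I'd drop the duplicates, cut to two volumes and identify fewer colonies at taps that reliably confirm as NTM. If you currently duplicate every volume, that covers forty taps with 80 plates a month, against 72 now. Test it first by recalculating last year's results with the reduced design and seeing whether any conclusions change.

1. Choose volumes from each tap's history. Use two a tenfold step apart, such as 500 and 50 mL for clean taps or 100 and 10 mL for heavier ones, aiming for 20 to 80 colonies per membrane. Keep three for a new tap's first two rounds.

2. Move replication to the sampling. Take a second bottle at four rotating taps each month, since duplicate plates miss most of the real variation. Keep a blank and a positive recovery control per batch.

3. Identify by colony type. Count each type separately, confirm one of each by acid-fast stain, and identify to species quarterly or when the count or appearance changes. Freeze representatives and batch them for MALDI-TOF, sequencing only the failures. Keep five picks at high-risk taps, because similar colonies can hide different species. Run a heterotrophic count on new or stagnant taps, since heavy background can leave enough CPC survivors to outnumber NTM. Where it is high, check at least ten colonies and scale that sample's count by its confirmed fraction.

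4. Pool the counts. Divide total colonies by total volume across each sample's readable plates and report Poisson intervals. The 95% limits are roughly 40% either way at 25 colonies and 20% at 100, so filtering more water helps most at clean taps.

5. Standardise collection and treatment. Fix the stagnation time, first draw or flush, and CPC contact time. Stagger CPC additions in groups of about six so that bigger batches don't get longer exposure.

6. Spread the work. Run ten taps a week, mixing locations within each batch, and read at weeks one, three and your usual endpoint. Check incubator space now, and bag the plates against drying.

If that is still too much, keep ten sentinel taps monthly and sample the other thirty quarterly, making twenty a month. That suits mapping persistent colonisation, but will miss brief spikes.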